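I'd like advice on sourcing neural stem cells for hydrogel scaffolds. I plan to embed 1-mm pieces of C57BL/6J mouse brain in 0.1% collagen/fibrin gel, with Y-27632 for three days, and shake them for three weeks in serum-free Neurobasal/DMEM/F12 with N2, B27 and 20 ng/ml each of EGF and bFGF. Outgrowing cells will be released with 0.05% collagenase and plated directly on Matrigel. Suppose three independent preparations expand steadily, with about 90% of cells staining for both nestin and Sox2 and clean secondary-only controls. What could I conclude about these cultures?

Let's think about what can crawl out of a piece of brain and what this medium rewards. Besides neural progenitors, we start with glia, microglia, vascular cells and perhaps meningeal fibroblasts. Collagen and fibrin would let several of these migrate, and plating directly on Matrigel gives us no sphere-forming step to select against them.

Could fibroblasts or macrophage-type cells therefore be our expanding population? They would have to dominate the culture and also pass the stain. Nestin alone would be weak evidence, because activated fibroblasts and pericytes can express it, but these cells and microglia don't ordinarily show nuclear Sox2. Serum-free medium with EGF and bFGF also favours neural progenitors, and supplies no added CSF1 to sustain macrophage expansion. With about 90% of cells double-positive in three preparations and clean secondary-only controls, such contaminants are plausibly confined to the remaining tenth or so. They don't explain the main population.

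A closer alternative is astroglial cells, which can carry Sox2 and turn on nestin after injury or growth-factor exposure. Ordinary mature astrocytes are unlikely to sustain steady expansion in these conditions, and any that have regained that ability are already behaving as progenitors. This limits what we can say about the cell of origin and its developmental range, but it doesn't undermine a neural progenitor identity.

We can conclude that the method reproducibly yields expandable cultures highly enriched in cells with a neural stem/progenitor phenotype, and that they are a reasonable source for the scaffold work. To call them multipotent stem cells in the strict sense, we would show clonal self-renewal and differentiation after growth-factor withdrawal, staining for βIII-tubulin, GFAP and O4 to identify neurons, astrocytes and oligodendrocytes.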